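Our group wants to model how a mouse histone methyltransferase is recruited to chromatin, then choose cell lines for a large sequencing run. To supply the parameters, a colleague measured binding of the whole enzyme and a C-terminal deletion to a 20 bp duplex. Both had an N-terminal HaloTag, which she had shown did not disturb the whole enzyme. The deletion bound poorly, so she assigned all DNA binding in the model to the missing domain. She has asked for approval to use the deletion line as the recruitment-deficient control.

Affinities like these arise from all the surfaces that can reach the DNA, as modified by whatever is attached to the protein. When a strong domain is present, a tag lying over a weaker surface may scarcely register. Delete the strong domain and that same obstruction can remove most of the remaining binding. Her check on the whole enzyme could not have revealed this. A 20 bp probe adds further uncertainty because it may be too short to engage several surfaces together.

Both the model and the sequencing control therefore rest on an unsettled assignment. I would hold approval until she has done the following.

1. She should scan the full sequence, including both ends, for predicted DNA-binding residues and keep tags clear of them.
2. Above all, she should obtain both enzymes tag-free, by cleaving and then separating them from free tag, protease and uncleaved fusion. The fallback is to compare both with N-terminal and with C-terminal tags.
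3. She should measure dissociation constants for the old and new pairs on roughly 1 nM labelled 20, 40 and 60 bp duplexes, with identical buffer and GC content.
4. For each pair and length, she should compute R = KD(deletion)/KD(whole), followed by R(tagged)/R(untagged). If this quotient differs from one beyond replicate error, the tag is distorting the comparison. The model should use untagged values and acknowledge any length dependence.
5. She should test whether the deletion changes oligomerization, which the model would need to treat separately.
6. Before sequencing, she should compare both forms in cells, either untagged with antibody detection or fused at each end in turn. Similar expression and nuclear localization are insufficient.

The domain counts as required only if binding disappears across tag arrangements and lengths. Otherwise, the model must allow binding elsewhere, and the line may still recruit the enzyme. Little is known about how often tags mislead in this way, so her assignment may yet survive these checks.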